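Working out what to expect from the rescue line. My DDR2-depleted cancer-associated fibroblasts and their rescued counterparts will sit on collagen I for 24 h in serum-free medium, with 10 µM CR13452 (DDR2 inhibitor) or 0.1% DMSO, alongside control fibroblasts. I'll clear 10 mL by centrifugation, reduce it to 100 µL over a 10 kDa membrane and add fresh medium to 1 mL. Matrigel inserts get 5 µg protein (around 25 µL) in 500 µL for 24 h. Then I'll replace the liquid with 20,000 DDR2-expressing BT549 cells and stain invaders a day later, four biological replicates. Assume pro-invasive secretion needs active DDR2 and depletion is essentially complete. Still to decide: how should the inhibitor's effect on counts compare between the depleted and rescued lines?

Let's sit with a rescued fibroblast. Collagen activates its restored DDR2 over hours, and it secretes pro-invasive factors unless the inhibitor is present. Its depleted neighbour has no DDR2 to inhibit. The secreted proteins are then concentrated and spend a day conditioning Matrigel.

Now we become a BT549 cell, carrying our own DDR2. Do we meet leftover drug? Free inhibitor passes through the membrane, so the retentate stays near 10 µM. Making it up to 1 mL gives 1 µM, and putting 25 µL into 500 µL gives 50 nM. That liquid is removed before we arrive. If roughly a tenth stays behind, we see about 5 nM. Binding to protein or gel could raise this severalfold, but we would need tens to hundreds of times more to expect substantial inhibition. The depleted pair also checks for carryover.

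Does the swap remove the signal too? We lose soluble factors, but bound proteins and changes to the matrix remain for us to encounter.

So we expect the inhibitor to lower counts clearly in the rescued line, from near control levels towards the depleted baseline. Counts for the depleted line should be low already and change little with inhibitor.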